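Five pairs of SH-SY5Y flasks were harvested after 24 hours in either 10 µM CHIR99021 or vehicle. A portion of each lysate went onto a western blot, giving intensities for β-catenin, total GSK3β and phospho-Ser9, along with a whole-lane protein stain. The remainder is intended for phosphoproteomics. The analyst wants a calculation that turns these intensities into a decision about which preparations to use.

Within the linear range, a band's intensity is I = k × L × A, where k is detection efficiency, L is protein loaded and A is the target's abundance. The stain S is proportional to L. On one blot, both k and L therefore cancel in

F = (I/S)treated ÷ (I/S)vehicle.

Substituting total GSK3β for S works only if its abundance is constant. Under these conditions CHIR99021 can deplete the kinase besides inhibiting it, so neither that substitution nor a requirement that F(total) = 1 is justified.

It also follows that phospho/total changes by F(phospho)/F(total). If F(phospho) is 1, any F(total) below 1 raises the ratio without extra phosphoprotein. Report both terms, and base no verdict on Ser9, which the drug does not need.

Active GSK3 marks β-catenin for destruction, so select preparations with comparable staining and F(β-catenin) beyond vehicle variation. Calibrate that limit on independent pilots, preferably confirmed by AXIN2 induction, and verify that they pass while vehicle pairs fail. Permit a GSK3β decrease without demanding one, since its size is not established.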